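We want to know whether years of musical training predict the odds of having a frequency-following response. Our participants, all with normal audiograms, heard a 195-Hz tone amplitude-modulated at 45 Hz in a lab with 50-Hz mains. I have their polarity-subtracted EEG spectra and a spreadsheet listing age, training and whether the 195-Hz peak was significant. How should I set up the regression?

A modulated tone contains sidebands as well as its carrier, and healthy listeners sometimes respond detectably only at a sideband. Your spreadsheet may therefore mislabel responders, so rebuild the outcome first.

Your sidebands are 150 and 240 Hz, but mains contaminates 150 Hz. For everyone, divide power at 195 and 240 Hz by the respective means of 20 surrounding noise-only bins. Code a response when either ratio exceeds 4.05, which corrects for two tests. Then, if enough non-detections remain, fit a logistic regression of detection on training and age.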